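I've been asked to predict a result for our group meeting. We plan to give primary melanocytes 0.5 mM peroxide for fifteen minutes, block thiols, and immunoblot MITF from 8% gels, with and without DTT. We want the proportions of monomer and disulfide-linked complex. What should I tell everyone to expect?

I'll be comparing chemically different forms of a protein through one antibody. That counts only molecules whose binding site is available, so a modified population can seem to disappear. I remember that astrocytes in fixed brain can stain feebly for a GFP reporter until the sections are heated, probably because fixation covers the sites.

Here peroxide would do the covering and DTT the uncovering. I expect a fading monomer, some larger bands, and recovery in reduced lysate. We'd be tempted to announce near-complete conversion, but DTT would restore the band whether it released complexes or exposed hidden monomer.

For MITF, most of the protein can stay at monomer size, undetected until reduced, probably owing to a modification nobody has identified. So I'll predict real complexes, likely a minority, and propose a diagonal gel to measure them. I'll run duplicate non-reducing lanes, blot one, and soak the other in 500 mM DTT at 65 °C for 15 minutes before running it across a second gel and blotting. With D as the monomer spot on the diagonal and C as the spots released from larger species, I'll report C/(C + D) as an estimate.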